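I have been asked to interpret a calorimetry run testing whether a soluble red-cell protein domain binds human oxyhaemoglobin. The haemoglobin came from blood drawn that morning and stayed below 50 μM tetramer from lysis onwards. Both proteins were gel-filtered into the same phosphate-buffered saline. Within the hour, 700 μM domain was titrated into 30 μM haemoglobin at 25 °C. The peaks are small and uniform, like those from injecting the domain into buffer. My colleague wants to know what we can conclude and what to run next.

The haemoglobin was dilute and went straight from the column into the cell. That matters because I would distrust a flat trace from oxyhaemoglobin that had stood overnight above about 1 mM tetramer without reductant. Such handling can abolish binding even in the cold, probably through oxidative damage to the binding surface. This sample had neither the concentration nor the wait, so I have no reason to remake it with reductant. I can treat this as an ordinary negative.

First, I will integrate the peaks and subtract the domain-into-buffer blank. The haemoglobin was in the cell, so I do not have the large dissociation heat that comes from injecting a concentrated stock. If the corrected heats show no trend with molar ratio, I will not fit a binding curve.

Second, I will check the concentrations by absorbance. At the stated values, a low-micromolar interaction should show curvature, provided it releases or absorbs enough heat. A much weaker one could escape detection.

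Third, I will repeat the titration and blank at another temperature, say 15 °C, preparing the proteins in the same way. Binding enthalpy usually changes with temperature, so an interaction that gives almost no heat at 25 °C may show up there.

Fourth, I will run a pull-down with a beads-only control and a known haemoglobin binder alongside. That tests association without relying on heat. NMR would also serve if we have labelled domain.

For now, I will tell my colleague that no binding was detected at 25 °C at these concentrations. If the second temperature and the pull-down agree, we will report that we found no evidence of an interaction under these conditions and move on.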